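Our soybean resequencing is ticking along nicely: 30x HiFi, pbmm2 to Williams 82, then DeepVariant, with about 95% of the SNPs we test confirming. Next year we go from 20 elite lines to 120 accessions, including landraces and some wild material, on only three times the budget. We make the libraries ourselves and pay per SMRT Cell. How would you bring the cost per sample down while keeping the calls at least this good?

I'd drop to about 15x, which roughly gives the halving you need and usually suffices for SNPs in inbred soybean.

1. Downsample existing lines to 10x, 12x and 15x, checking recall as well as confirmed SNPs.
2. Barcode and pool about five or six samples per Revio cell, rebalancing after the first run. Cost the libraries first, since they won't halve.
3. Pilot a few landraces and wild accessions at 30x and assemble them. Extra gene copies missing from Williams 82 can create clustered false hets that depth won't fix, so your 95% may not transfer. Mask those regions or use a closer reference.
4. Extract from single plants, and reserve top-ups for truly heterozygous accessions.

If that still exceeds the budget, use short reads for the elite lines.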